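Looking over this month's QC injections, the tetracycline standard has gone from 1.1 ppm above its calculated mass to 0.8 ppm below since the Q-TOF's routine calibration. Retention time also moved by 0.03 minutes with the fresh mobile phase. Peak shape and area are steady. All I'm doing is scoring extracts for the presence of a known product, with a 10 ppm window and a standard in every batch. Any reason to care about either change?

No, neither change matters for what you're doing. Errors of +1.1 and -0.8 ppm are both very good for a Q-TOF and sit far inside your 10 ppm window, and a change of sign after calibration is normal. The retention shift is under two seconds, which is ordinary for a fresh batch of mobile phase. Steady peak shape and area also indicate that the chromatography and sensitivity are holding.

Carry on scoring with the same settings, with no need to rerun earlier extracts. Your standard in each batch will show any real drift, and I'd only look again if its mass error kept climbing towards 5 ppm, its retention moved by more than about 0.1 to 0.2 minutes, or its area fell enough that you might miss weak positives.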